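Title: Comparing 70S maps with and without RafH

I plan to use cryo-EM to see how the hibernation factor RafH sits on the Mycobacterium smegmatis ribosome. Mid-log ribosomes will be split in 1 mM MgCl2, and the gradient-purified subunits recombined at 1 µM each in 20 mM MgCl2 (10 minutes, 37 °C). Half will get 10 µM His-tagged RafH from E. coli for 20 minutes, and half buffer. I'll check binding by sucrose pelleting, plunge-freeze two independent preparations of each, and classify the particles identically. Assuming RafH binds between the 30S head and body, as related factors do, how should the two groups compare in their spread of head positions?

A vacant 70S ribosome has no tRNA or mRNA to brace its 30S head, so the head can swivel and tilt through a range of positions. A factor that contacts both head and body should restrict that movement. With a tenfold excess of RafH, a substantial bound population is likely, and pelleting will check this.

Could ribosomes rebuilt from subunits adopt a different conformation from those that hibernate in cells? They could differ in detail, but to upset this comparison, reassociation would have to lock the head already or destroy the binding site. Splitting in low magnesium and rejoining in high magnesium ordinarily gives functional ribosomes with mobile heads. Both halves also come from the same pool, so that history cannot itself create a difference between them.

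The RafH group should therefore show a narrower spread of head positions, with more particles in one or a few similar classes and better-defined head density. The buffer group should spread more broadly, and any unoccupied ribosomes in the RafH sample should resemble it.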